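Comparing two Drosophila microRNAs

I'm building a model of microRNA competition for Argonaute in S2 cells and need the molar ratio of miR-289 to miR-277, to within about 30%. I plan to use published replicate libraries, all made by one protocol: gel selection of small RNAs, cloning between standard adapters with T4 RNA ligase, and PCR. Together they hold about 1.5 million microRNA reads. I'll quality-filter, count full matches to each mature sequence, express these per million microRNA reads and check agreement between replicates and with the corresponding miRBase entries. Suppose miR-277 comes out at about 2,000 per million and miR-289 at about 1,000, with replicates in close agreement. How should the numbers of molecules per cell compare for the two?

Let's write down what we actually count: molecules in the cell multiplied by the efficiency with which each becomes a read. We have roughly 3,000 reads for miR-277 and 1,500 for miR-289, so counting error on the ratio is only about 3%. Converting that to a molar ratio of 0.5, however, assumes that the two efficiencies cancel.

They would largely cancel if we followed one microRNA between samples, but here we are comparing different sequences. T4 RNA ligase is sensitive to the terminal bases, to RNA structure and to how each RNA folds with the adapters. With fixed adapters, equimolar microRNAs commonly differ severalfold in reads, and sometimes by a hundredfold or more. We can tolerate only about 1.3-fold, and a twofold bias would erase the apparent difference.

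We also have a chemical difference to consider. In flies, small RNAs loaded into Argonaute-2 are 2′-O-methylated at the 3′ end, which can reduce ligation. A substantial share of miR-277 enters Argonaute-2, so we may undercount that pool, which matters in a model of Argonaute competition.

Our checks cannot reveal either error. Replicates made by one protocol reproduce the same bias, and scaling per million divides both counts by the same number. Agreement with miRBase confirms the sequences, while its read counts largely come from similarly biased methods.

So we can say that miR-289 gives half as many reads, but we cannot infer the molecular ratio to within 30%, or even be sure which is more abundant. We need a calibrated measurement in S2 cells, such as quantitative northern blots against known amounts of each synthetic RNA, spiked into comparable background RNA. Using a known cell number and a recovery control will give copies per cell. Until then, we should leave the ratio as a free parameter in the model.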